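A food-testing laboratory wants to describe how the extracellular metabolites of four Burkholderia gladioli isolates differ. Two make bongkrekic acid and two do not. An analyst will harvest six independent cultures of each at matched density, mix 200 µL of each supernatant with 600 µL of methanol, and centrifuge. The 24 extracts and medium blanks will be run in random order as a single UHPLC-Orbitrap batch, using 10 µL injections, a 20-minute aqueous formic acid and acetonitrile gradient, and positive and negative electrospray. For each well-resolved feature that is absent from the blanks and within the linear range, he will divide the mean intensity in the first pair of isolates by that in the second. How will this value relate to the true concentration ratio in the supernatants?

The intensity ratio will be a good estimate of the true concentration ratio. A feature with a value of 3 is roughly three times as concentrated, on average, in the supernatants of the first pair as in those of the second.

Within the linear range, intensity equals concentration multiplied by a response factor. That factor varies enormously between compounds, but here each feature is compared with itself, in the same ionisation mode and in similar extracts, so it cancels. The fourfold dilution in methanol and the injection volume are shared and cancel too. Good resolution limits interference from neighbouring compounds, and absence from the blanks means that there is no medium background pulling the ratio towards 1.

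The batch will take roughly 10 to 24 hours, depending on re-equilibration and whether the polarities are run separately, which is long enough for sensitivity to drift. To bias the ratio, however, drift would have to fall more heavily on one group, as it would if all the producers were injected first. Random order spreads each group's twelve extracts across the sequence. As a rough illustration, even a steady 20% loss of signal from start to finish would typically leave a chance imbalance of only 2 to 3% between the group means. That is smaller than ordinary variation between cultures. Small retention time shifts are handled by routine peak alignment. Drift therefore adds a little scatter without materially changing the ratios.

The analyst can report each value as the fold difference between the two producing and the two non-producing isolates, with its uncertainty estimated from the replicate cultures. He does not need a calibration curve for each compound to make this relative comparison.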